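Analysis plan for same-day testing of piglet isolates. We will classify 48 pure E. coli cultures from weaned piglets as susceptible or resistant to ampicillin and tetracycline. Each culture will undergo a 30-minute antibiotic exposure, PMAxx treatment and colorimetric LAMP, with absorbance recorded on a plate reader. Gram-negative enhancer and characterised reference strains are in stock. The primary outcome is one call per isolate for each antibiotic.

Before scoring isolates, we will fix staining separately for each antibiotic. Drug-exposed resistant and susceptible references will receive no dye, dye alone, or dye with 1× enhancer. We will accept the condition that keeps the resistant reference near live levels and turns the susceptible reference negative.

Live and heat-killed controls are insufficient because they miss the enhancer's ability to silence resistant cells after ampicillin. On limited evidence, we anticipate using enhancer only for tetracycline, where omitting it risks false resistance. Both exposed references will accompany every run, and failure of either will make that run indeterminate.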